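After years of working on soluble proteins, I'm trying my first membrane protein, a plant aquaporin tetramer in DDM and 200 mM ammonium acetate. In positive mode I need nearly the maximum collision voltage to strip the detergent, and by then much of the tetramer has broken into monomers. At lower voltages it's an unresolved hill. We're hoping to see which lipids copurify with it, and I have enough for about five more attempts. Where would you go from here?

I'd change the detergent, starting with C8E4. DDM takes so much energy to remove that the tetramer breaks up as it emerges. C8E4 comes off much more easily and also lowers the protein's charge, which helps preserve both the tetramer and its bound lipids.

Keep the stock in DDM and exchange one aliquot just before spraying into 200 mM ammonium acetate with 0.5% C8E4, about twice its CMC. A small size exclusion column removes DDM best, while a spin desalting column uses less sample but leaves some behind. Work cold and quickly, since C8E4 can destabilise proteins and wash off lipids. Aim for 2 to 5 µM tetramer.

One 2 to 3 µL loading should last through a whole voltage series. Start around 50 V and climb in 10 to 20 V steps, then accumulate for several minutes at the lowest setting that resolves the tetramer. Try moving some activation into the source and raising the collision gas pressure, too. Phospholipids should appear as satellites about 700 to 900 Da heavier, whereas residual DDM adds 511 Da.

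If the protein precipitates, use the second attempt on 0.05% LDAO, which also releases easily but tends to strip more lipid. If it only tolerates DDM, bring that down to about 0.02% by size exclusion and avoid reconcentrating, since accumulated micelles may be part of your hill. Then add 5 to 10 mM imidazole to reduce the charge, and try negative mode from the same needle. Save the remaining attempts for whichever condition works best.

Before any of this, set aside 10 to 20 µg of the DDM stock for lipid extraction and LC-MS/MS, alongside a matched buffer blank. Adduct masses alone rarely identify a lipid, and this will tell you what copurifies even if the tetramer never resolves.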